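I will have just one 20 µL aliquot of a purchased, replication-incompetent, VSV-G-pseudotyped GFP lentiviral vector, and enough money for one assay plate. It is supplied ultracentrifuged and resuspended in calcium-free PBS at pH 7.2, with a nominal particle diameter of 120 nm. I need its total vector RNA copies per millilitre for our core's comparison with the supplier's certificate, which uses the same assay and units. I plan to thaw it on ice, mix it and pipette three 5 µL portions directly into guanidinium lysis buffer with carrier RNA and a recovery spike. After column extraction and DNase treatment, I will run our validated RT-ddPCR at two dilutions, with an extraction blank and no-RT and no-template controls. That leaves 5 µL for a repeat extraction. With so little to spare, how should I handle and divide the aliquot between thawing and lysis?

The certificate reports total vector RNA, so what matters is that each 5 µL portion contains a representative share of the genomes. Loss of infectivity during thawing would matter for a transduction titre, but a particle with damaged VSV-G still contributes its RNA. A short spell on ice followed by guanidinium gives nucleases little opportunity.

Settling could make the portions unequal, but a 120 nm particle only slightly denser than PBS should sink just a few micrometres an hour, which is trivial after mixing. Ultracentrifugation may have left some aggregates. Those would distort a particle count, whereas lysis releases their genomes before droplet formation. Only large clumps would upset the sampling, and they should show up as disagreement among my three extractions. Calcium-free PBS at pH 7.2 gives me no reason to expect a calcium phosphate precipitate, and clarifying the stock would risk discarding RNA that belongs in the total.

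Adsorption to plastic is a more plausible loss, because the recovery spike cannot reveal anything lost before lysis. However, this is concentrated stock going straight into lysis buffer through one tip per portion. I expect that loss to be small, and an intermediate dilution would only add surface contact and another pipetting error. Five microlitres is comfortably within the range of a small pipette.

Farther downstream, the spike tracks extraction recovery, DNase and the no-RT control address leftover plasmid, and the two dilutions should expose inhibition or saturation. Since the supplier uses the same assay and units, I have no mismatch of methods to compensate for. The reserve may come up slightly short of 5 µL because of liquid left on the walls, but that does not affect the three main measurements. Refreezing it should also matter much less for RNA copies than for infectivity.

I am confident that the plan is sound as it stands. I will thaw on ice, mix gently, pipette the three 5 µL portions promptly into lysis buffer, and return the remainder to the freezer at minus 80 °C for a repeat extraction.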